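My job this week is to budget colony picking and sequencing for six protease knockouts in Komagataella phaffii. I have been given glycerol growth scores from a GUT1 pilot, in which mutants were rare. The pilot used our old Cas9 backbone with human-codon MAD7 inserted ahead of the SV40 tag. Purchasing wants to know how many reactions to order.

I would be budgeting around a fixable handicap. Exchanging the SV40 localization signal for the host's Set7 signal can improve MAD7 disruption about tenfold. A 95% chance of one hit takes ln(0.05)/ln(1−p) colonies at frequency p, meaning 59 at 5% but five at 50%.

Before ordering, I will repeat the pilot with each signal at the C-terminus of several human-codon genes, tracking transformant yield too. Yeast codons could make matters worse. Because the gain is uncertain at other loci, I will measure p on our protease genes with the best pairing.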